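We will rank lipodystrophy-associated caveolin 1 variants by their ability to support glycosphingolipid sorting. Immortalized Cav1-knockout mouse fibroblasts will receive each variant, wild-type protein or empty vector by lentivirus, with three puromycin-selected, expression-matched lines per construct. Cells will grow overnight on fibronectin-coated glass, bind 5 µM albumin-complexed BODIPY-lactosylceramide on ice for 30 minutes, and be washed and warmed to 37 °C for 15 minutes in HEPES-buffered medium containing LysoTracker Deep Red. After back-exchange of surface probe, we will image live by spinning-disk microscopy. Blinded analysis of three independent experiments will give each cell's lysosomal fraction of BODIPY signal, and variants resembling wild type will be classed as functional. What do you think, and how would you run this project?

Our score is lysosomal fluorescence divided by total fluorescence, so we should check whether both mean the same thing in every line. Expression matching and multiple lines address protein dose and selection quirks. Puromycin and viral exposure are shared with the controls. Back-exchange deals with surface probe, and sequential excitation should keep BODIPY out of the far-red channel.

The score should then be comparable between lines, but have we any reason to expect it to differ? We are assuming that one cold pulse and 15 minutes of warming make a cell depend on caveolin. Other endocytic routes remain, and little lipid may reach lysosomes so soon. If empty vector looks normal, defective variants will too.

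Principles take us only that far. Experiments with these lipids, though few, suggest that knockout fibroblasts can match wild type after brief uptake, with lysosomal accumulation appearing after hours of sustained loading. Merely chasing longer would not supply that excess. Findings vary between laboratories, so we must confirm the difference ourselves.

I would keep 5 µM probe on the cells for 3 hours at 37 °C, then wash and chase for 1 hour before imaging. We would first compare wild type and empty vector under both this and the brief protocol, and rank variants once prolonged loading separates them clearly.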